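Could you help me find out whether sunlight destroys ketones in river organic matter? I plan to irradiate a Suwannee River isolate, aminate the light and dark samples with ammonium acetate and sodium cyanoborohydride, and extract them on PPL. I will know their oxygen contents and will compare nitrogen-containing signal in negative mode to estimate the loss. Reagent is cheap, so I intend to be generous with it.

What you measure after extraction depends on both yield and recovery. In this isolate, excess of both reagents can lower the nitrogen-containing signal, mimicking an underdose, and the cause is unknown. That could distort your sunlight effect.

Begin with 10 equivalents of acetate and 2 of cyanoborohydride per sample oxygen. Irradiated material may respond differently, so compare that dose once with fivefold lower and higher doses and reagent-free controls, in 48-hour duplicates. Acidify in a hood because of hydrogen cyanide. Compare light with dark at the lowest dose giving maximum signal.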